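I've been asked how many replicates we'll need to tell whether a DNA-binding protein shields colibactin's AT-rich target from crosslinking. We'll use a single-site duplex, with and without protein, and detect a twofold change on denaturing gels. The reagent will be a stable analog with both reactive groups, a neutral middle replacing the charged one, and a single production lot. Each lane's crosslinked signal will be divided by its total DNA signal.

Uneven loading would ordinarily be my first concern, but normalising within each lane deals with it.

The replicate count depends on the unprotected signal, and I'd be assuming that signal from a parent compound with a recognition group that ours lacks. If a group both holds a molecule at its target and keeps it away from alternatives, deleting it needn't merely even things out. The former target may fall to the bottom.

Colibactin's positive center probably works in those two ways, attracted by the AT-rich groove and hindered by guanine. Our no-protein band could therefore lie near background. Halving it would be almost invisible, and we might conclude that the protein offers no protection. Extra replicates would be a poor cure.

So I won't give a number yet. A neutral analog can have the opposite preference to colibactin, reacting well at GC centers and minimally at the native site. That rests on one preparation at acidic pH, so I need a pilot in our buffer. I'll compare the native duplex with matched single and double GC variants, using the analog and natural colibactin, each below saturation on its best substrate. If rankings and mapped reacting bases agree, I'll calculate replicates from the native band's mean and scatter. If they reverse, I'll budget the protection experiment around natural colibactin, because moving to a GC-centered duplex would abandon the site we were asked about.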